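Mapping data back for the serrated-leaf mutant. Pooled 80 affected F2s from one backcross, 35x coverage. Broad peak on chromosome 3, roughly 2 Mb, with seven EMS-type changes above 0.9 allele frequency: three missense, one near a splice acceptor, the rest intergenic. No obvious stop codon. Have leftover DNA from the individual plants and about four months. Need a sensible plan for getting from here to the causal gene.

Start with the splice change and three missense changes, using recombinants to narrow them down and complementation for proof.

This week, genotype all seven SNPs in the 80 individuals by KASP, dCAPS or Sanger sequencing. Assuming recessiveness, the causal change should be homozygous in every correctly scored plant, though close neighbours may remain tied. Meanwhile, check splicing by RT-PCR, and rank the missense changes by conservation and known leaf phenotypes.

Assuming Arabidopsis, order two insertion alleles per candidate and sow mutants now. By week six, dip them with wild-type genomic copies of the best candidates, including about 2 kb of promoter, and cross to the insertion lines. Rescued T1s or serrated F1s should just fit your deadline.

If nothing fits, revisit the intergenic changes and inspect the reads for deletions.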